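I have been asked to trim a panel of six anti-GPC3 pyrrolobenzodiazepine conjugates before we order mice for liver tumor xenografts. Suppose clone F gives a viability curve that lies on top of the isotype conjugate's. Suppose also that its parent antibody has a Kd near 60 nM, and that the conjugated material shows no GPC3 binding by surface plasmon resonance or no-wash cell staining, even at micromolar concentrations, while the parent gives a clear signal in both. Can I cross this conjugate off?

An isotype-like curve from a clone of middling affinity makes me pause. In this class of conjugates, a moderate binder that lets go quickly can be unremarkable on a plate and still give the most lasting tumor control at low doses. If F bound GPC3 and entered cells through it, I would put it into mice beside our strongest killer and the isotype, reduce the dose, and watch for regrowth over six to seven weeks.

But the 60 nM belongs to the parent. The material we would inject does not bind at all. Could I be missing a short-lived interaction that rinses away? No, the staining has no wash, the sensor records binding in real time, and both detect the parent. Conjugated F therefore has no targeted delivery for the viability assay to overlook. It is effectively a second isotype conjugate, and its curve says exactly that.

There is no reason to spend animals on it. I will record the loss of binding on conjugation, cross this conjugate off, and continue with the other five.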